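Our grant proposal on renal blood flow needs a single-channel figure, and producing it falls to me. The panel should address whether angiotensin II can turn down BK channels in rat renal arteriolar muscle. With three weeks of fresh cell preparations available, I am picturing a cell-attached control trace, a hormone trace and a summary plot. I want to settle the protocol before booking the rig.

The figure needs a third trace. With only control and hormone, I'd have two similar, nearly silent records, because angiotensin II by itself doesn't measurably shift BK activity in these cells despite raising calcium. High-potassium depolarization won't bring the effect out either. With calcium held up by ionomycin, though, the hormone leaves only about a tenth of the activity.

I'll work at room temperature with 1.8 mM calcium in the saline and about 145 mM KCl in a pipette held at 0 mV. Trace one will show rest. Trace two will show 1 µM ionomycin, which boosts activity roughly tenfold. Trace three will show 100 nM angiotensin II added to that same bath.

For the summary, I'll convert each period to NPo, channel count times open probability, and plot 1 − NPo(trace three)/NPo(trace two). Beside it go cells given vehicle at the equivalent time, so reviewers can distinguish inhibition from rundown.

These data won't demonstrate the effect at physiological calcium. My legend will read, "Angiotensin II inhibits BK channels at high calcium."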